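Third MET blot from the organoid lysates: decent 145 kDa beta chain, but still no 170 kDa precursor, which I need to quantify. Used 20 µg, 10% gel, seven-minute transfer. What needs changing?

Change the gel and transfer first. A 170 kDa glycoprotein moves only a short way into a 10% gel and leaves it poorly in seven minutes. The beta chain suffers too, but is usually abundant enough to show anyway, and the two may be crowded into one band.

Use a 3-8% Tris-acetate or 7% Tris-glycine gel, and run until the 100 kDa marker is at least halfway down. Load 40 to 50 µg, reduced and heated at 70°C for 10 minutes. Wet transfer to PVDF overnight at 30 V in the cold, with 10% methanol and 0.02% SDS. If you only have the rapid system, use its high molecular weight program for 10 to 15 minutes. Coomassie stain the gel afterward to see whether large proteins stayed behind.

The next likeliest cause is that there is little precursor, since many cells process MET efficiently. Residual Matrigel makes this worse by inflating the protein assay, so remove it with cold cell recovery solution and PBS washes before lysis. If more lysate isn't enough, immunoprecipitate MET from about 500 µg. Also check that your antibody is against total MET and is shown to detect both forms, as C-terminal antibodies generally do.

The quickest way to distinguish these is a control lane. LoVo cells lack functional furin and contain mostly uncleaved MET, while MKN-45 usually shows both forms. A precursor band in the control alone means your organoids have very little, whereas no band in the control points to transfer or antibody. Treating a well of organoids overnight with a furin inhibitor will confirm the band's position in your own material.

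For quantification, run a twofold dilution series, because the beta chain may saturate before the precursor is measurable. Report precursor as a fraction of total MET with both in the linear range, or as below detection if it stays absent while the control works.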